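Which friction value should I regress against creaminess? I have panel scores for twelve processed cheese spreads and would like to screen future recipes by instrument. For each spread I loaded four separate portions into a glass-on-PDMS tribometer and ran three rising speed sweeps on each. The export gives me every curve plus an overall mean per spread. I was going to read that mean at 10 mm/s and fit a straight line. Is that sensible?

Sliding appears to break a spread's emulsion and leave a fat film, lowering later friction by an amount that depends on the recipe. Your overall means could therefore distort the regression.

For each spread, average only the four first sweeps, speed by speed, and take your 10 mm/s predictor from that curve. Average second and third sweeps separately, and use their drop from the first to judge shear stability. First sweeps are closest to the intact product, but they aren't proven to predict mouthfeel better, so test your fit on new recipes.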